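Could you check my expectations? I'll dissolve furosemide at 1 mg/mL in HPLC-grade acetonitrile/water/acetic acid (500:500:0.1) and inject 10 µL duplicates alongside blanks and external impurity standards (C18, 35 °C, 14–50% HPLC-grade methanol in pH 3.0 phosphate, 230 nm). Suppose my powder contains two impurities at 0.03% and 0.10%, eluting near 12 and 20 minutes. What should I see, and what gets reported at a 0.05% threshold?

Your two impurities will be at 0.3 and 1.0 µg/mL, giving 3 and 10 ng per injection, while the threshold corresponds to 5 ng. For the smaller one to become reportable by mistake, something would have to add about 2 ng worth of signal at its retention time.

The solvents are one possible source, but an unlikely one. Acetic acid absorbs weakly at 230 nm, makes up only about 0.01% of the diluent and elutes near the front, well before 12 minutes. HPLC-grade acetonitrile is essentially transparent there, and the methanol gradient should give at most a gentle baseline drift. A retained reagent contaminant would also appear in your blanks. The diluent is stronger than the starting mobile phase, which can distort early peaks, but 10 µL on a conventional analytical column should have little effect on the areas of peaks retained this long.

A blank would not reveal breakdown of furosemide itself, which is sensitive to light and acid. This trace of acetic acid should cause little hydrolysis over a normal run, and the usual fresh preparation in amber glass keeps photodegradation small.

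You should therefore see a solvent-front disturbance, a dominant furosemide peak and two small peaks near 12 and 20 minutes that are absent from the blanks. The later one will have roughly three times the area if their responses are similar, and the external standards will correct for any difference. The 12-minute peak should be detectable, though possibly near the quantitation limit, and falls below the reporting threshold at about 0.03%. Report only the 20-minute impurity at about 0.10%, making total reportable impurities about 0.10%.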